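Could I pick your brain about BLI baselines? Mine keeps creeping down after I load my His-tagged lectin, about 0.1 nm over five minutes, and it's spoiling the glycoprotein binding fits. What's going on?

Most likely your lectin is slowly leaching off, assuming these are Ni-NTA tips, because His-tag capture is reversible. Load about half as much, baseline for 10 to 15 minutes, and subtract a lectin-loaded tip run in buffer alone. That is often enough for drift this small.

To check the cause, run an unloaded tip. If it drifts too, suspect poor equilibration, so hydrate tips in assay buffer for at least ten minutes and bring everything to running temperature. If only the loaded tip drifts, also keep the pH near 7.5 and leave out imidazole, EDTA and DTT.

If the fits still suffer, move to lightly biotinylated lectin on streptavidin tips. Bear in mind that lectins often bind glycoproteins multivalently, so even a flat baseline may not give a clean 1:1 fit.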